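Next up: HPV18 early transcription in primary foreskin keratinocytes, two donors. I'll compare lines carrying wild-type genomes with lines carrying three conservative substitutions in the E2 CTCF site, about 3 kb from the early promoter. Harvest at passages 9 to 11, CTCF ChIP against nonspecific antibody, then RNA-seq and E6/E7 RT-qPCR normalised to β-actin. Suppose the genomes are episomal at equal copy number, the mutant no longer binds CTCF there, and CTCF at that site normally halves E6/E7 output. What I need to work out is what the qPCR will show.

If CTCF halves output, removing it should double output, so I'm looking for anything else that could move that ratio. The substitutions themselves might create or destroy another factor's site, or affect E2, which regulates the early promoter. But conservative changes should preserve E2 function, and three substitutions 3 kb away would need to hit a second, similarly strong regulatory element to cancel or mimic a twofold effect. That is possible but unlikely.

Then I consider the extraction, which can carry over episomal DNA that unspliced E6/E7 primers would amplify. Equal copy numbers would add equal background and compress the ratio, to 1.5 if DNA matched the wild-type cDNA signal. Routine DNase treatment should leave far less, as a no-RT well would confirm.

If the keratinocytes grow on mouse feeders, those could contribute β-actin signal. They would have to contribute substantially and unequally between lines, which normal feeder removal and human-specific primers prevent.

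I therefore expect about twice as much E6/E7 RNA in the mutant as in its donor-matched wild type, in both donors. That is a β-actin-normalised Ct about one cycle lower, with RNA-seq showing a corresponding increase.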